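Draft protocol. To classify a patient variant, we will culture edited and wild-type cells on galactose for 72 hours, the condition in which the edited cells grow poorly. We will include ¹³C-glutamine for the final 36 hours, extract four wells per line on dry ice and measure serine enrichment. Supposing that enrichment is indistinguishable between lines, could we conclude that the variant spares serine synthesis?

Comments. This inference rests on finding no difference with a label selected from the maintenance medium. Such a result is informative only if enough label arrives upstream for a difference to show. Otherwise working and broken pathways both read near zero. Glutamine supplies little label to 3-phosphoglycerate, the precursor of serine, so you could classify a damaging variant as harmless to this pathway.

You are free to label with a sugar other than the one used for growth. Brief glucose exposure labels the precursor well, and a block formed on galactose can survive it. Equal labeling would then be better evidence, though it would not exclude a rapidly reversible defect. Revise as follows.

1. Grow both lines in unlabeled galactose for 72 hours, keeping some wells unpulsed for pool sizes.
2. Spike [U-¹³C₆]glucose into the existing medium at the lowest dose that labels 3-phosphoglycerate well.
3. Quench at least three wells per line at each of 10 and 30 minutes.
4. Confirm substantial, similar 3-phosphoglycerate labeling, then compare M+3 phosphoserine and serine.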